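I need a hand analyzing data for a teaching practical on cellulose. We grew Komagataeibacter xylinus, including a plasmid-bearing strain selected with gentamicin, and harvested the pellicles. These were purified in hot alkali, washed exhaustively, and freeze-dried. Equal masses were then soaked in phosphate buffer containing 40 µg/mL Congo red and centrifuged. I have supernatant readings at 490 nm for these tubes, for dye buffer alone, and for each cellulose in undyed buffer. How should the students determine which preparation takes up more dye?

Normally you would equate loss of color with uptake, and the weakness of doing so is that precipitated dye disappears from solution too. This matters when cells grow with Congo red and gentamicin in the same broth, because the antibiotic can precipitate the dye. Your cellulose was purified and exhaustively washed before it met any dye, so the growth medium and its antibiotic were already gone. The normal calculation applies.

Have the students proceed as follows.

1. Express all readings relative to plain phosphate buffer.
2. Subtract each preparation's undyed reading, B, from its dyed reading, S, to remove background from suspended fibers.
3. Using the dye buffer reading, C, calculate percent bound as 100 × [1 − (S − B)/C].
4. Multiply the fraction bound by 40 µg/mL and by the volume in milliliters, then divide by the dry mass in milligrams.

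The preparation with more micrograms of dye per milligram has the greater uptake under these conditions. The readings you already have are all that this calculation needs.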